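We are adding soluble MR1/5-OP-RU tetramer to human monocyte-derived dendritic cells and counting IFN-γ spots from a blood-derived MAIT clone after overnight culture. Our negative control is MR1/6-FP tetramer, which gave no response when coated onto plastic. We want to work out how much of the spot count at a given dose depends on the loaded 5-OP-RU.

Titrate both tetramers at matched doses on the dendritic cells, and take background from cocultures given neither. The reason follows from how spots arise.

Let B be the count from dendritic cells plus T cells. At dose d, the agonist wells give A(d) = B + S(d) and the control wells give C(d) = B + U(d), where S and U are the responses each preparation adds. Thus A − C = S − U, which equals S only where U is zero.

Coated plastic establishes that U is zero for direct recognition. Dendritic cells, however, take up tetramer and can move cargo onto their own MR1. With them present, U can become positive at the highest doses. Its cause is unknown, so you cannot tell whether S contains the same contribution, and subtraction cannot settle specificity.

Therefore, plot C − B from well below 0.1 pM to your highest intended dose. Work where it stays at zero and A − B is clear but unsaturated, probably near 0.2–1 pM. Evidence for the upturn rests on one clone, so locate it for yours.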